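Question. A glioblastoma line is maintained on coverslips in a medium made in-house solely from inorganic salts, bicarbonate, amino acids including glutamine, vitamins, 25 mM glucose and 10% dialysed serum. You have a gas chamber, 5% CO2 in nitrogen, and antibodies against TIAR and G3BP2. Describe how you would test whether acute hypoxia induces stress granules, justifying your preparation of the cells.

Model answer. Stressing cells in their everyday medium can give a false negative if a component holds back the response. For hypoxic granules the recognised example is sodium pyruvate, which is why cells in many commercial media need changing an hour before exposure. This recipe, however, includes none, and dialysis removes small molecules from the serum. The cells can stay in their growth medium.

Remove half the volume just before exposure, flush for ten minutes to get below 1% oxygen, and incubate for two hours in total, reflushing halfway. Handle normoxic controls in the same way apart from the gas. Fix immediately and count cytoplasmic foci carrying both markers in at least 100 cells per condition, in triplicate. Report the percentage of positive cells and the granules per positive cell.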